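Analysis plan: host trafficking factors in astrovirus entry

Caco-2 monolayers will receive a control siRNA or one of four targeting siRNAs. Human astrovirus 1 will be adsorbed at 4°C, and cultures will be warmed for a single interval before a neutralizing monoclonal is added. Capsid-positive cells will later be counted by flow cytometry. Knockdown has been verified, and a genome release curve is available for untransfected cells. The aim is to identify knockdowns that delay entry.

The warming interval will be chosen from a pilot antibody escape curve, made in control-transfected cells with the same virus and monoclonal. The genome release curve will not serve as a ceiling. Half-escape from antibody can come later than half-release, even though internalization happens first, and stopping too soon would leave few positive events to compare.

The pilot will cover 0, 15, 30, 60, 120, 180 and 240 minutes, at an inoculum where positive cells are proportional to dose. After background subtraction, we will calculate:

Escaped fraction = percent positive with antibody / percent positive without antibody.

The unwarmed sample must be close to background. We will interpolate between the points flanking 0.5, adding earlier or later samples if needed. We anticipate about an hour, against roughly three quarters of an hour for genome release and two hours with polyclonal serum, but these expectations have narrow support and the pilot overrides them.

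Every knockdown will have its own no-antibody denominator. Any change in antibody, dilution, exposure time or temperature will trigger a new pilot.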